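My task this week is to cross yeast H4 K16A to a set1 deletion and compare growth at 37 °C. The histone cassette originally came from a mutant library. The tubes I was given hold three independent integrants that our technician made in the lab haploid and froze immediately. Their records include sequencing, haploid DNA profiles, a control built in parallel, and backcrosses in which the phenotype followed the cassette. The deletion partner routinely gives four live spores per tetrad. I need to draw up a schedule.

I should set up the crosses today with the strains I have. Extra preparation is warranted when a parent comes directly out of a histone library plate. Such a stock may have doubled its genome without losing its markers or mating ability, and the resulting triploid scatters dead spores across every genotype. It may also carry an unrelated mutation that accounts for its phenotype.

My tubes have a different history. Only the cassette came from the library, and the technician's integrants have already been shown to be haploid, with a phenotype linked to the allele. They went into the freezer promptly, so remaking them would cost weeks to answer a settled question.

I'll streak from the frozen stocks, mate the mutants and their control to the deletion strain, select diploids, and sporulate. After dissection I'll score the markers at SET1 and both histone loci. Then I'll spot wild type, single mutants and double mutants with matching histone gene copy number at 30 °C and 37 °C, and interpret any consistent interaction in the ordinary way.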